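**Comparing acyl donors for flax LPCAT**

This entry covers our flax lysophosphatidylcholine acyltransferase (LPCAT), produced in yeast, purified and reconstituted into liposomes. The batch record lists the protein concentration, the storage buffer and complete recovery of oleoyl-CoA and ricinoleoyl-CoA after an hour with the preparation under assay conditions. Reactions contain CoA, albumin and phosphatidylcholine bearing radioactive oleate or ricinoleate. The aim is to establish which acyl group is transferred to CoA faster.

1. **Match the batch number to its record.** Acyl-CoA counts understate transfer when thioesterases destroy the product. This happens in yeast microsomes, where ricinoleoyl-CoA is rapidly hydrolysed despite albumin and the free acid must also be counted. Both esters survive with this preparation, so the ordinary acyl-CoA measurement is appropriate.

2. **Incubate the samples alongside enzyme-free liposomes for no more than an hour.** The blank measures background, and this duration stays within the conditions covered by the record.

3. **Extract with acetic acid and chloroform/methanol, keeping the aqueous phase and precipitated protein.** Most of the acyl-CoA travels with the denatured albumin.

4. **Wash this material three times with chloroform.** Leftover labelled phosphatidylcholine would otherwise be counted as product.

5. **Saponify, acidify, extract, separate and count the fatty acids.** This assigns the acyl-CoA label to oleate or ricinoleate.

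6. **Calculate transfer as (acyl-CoA dpm − blank dpm) / specific radioactivity.** Compare the two values directly. No free acid term is needed, because neither product is being lost to hydrolysis.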